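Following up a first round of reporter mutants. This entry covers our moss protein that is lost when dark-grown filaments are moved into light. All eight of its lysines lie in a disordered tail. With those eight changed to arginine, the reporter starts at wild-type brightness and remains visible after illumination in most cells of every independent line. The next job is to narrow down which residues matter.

1. Check which way the block result went. A heavily substituted protein that still disappears can conceal a stabilizing change, particularly when the changes crowd a folded domain. Our block persists, so its effect has not been concealed, and ordinary subdivision is appropriate.
2. Make two constructs with four substitutions each. Halving a positive block narrows the search with little cloning.
3. Image both beside wild type and the eight-site mutant, before and after illumination. These controls define normal loss and full persistence, and the first image confirms comparable starting levels.
4. Record the fraction of equivalent cells retaining signal in each line. Signal confined to an occasional line may reflect that line's expression or insertion.
5. Divide whichever half persists, then compare the suspected residue alone with the other seven together. Persistence with only the single change localizes the effect. If neither half persists, try combinations spanning them, because lysines can substitute for one another.
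6. Confirm normal localization, since a misplaced protein can escape removal. Describe the residue as required for turnover until biochemistry shows that it accepts ubiquitin.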